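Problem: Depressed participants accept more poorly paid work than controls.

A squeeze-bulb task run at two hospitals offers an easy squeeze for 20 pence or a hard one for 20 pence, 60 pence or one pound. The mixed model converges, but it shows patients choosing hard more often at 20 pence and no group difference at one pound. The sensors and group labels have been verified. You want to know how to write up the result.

Likely cause: The patient group may contain more people who choose hard regardless of pay, sometimes around threefold more. They raise its curve and flatten it, which can bury a deficit at one pound among the other patients. Convergence does not show that the random effects have captured them.

Check: Graph each participant's hard-choice proportion against pay. Tabulate always-hard responders by group, list always-easy responders separately, and apply Fisher's exact test. The imbalance does not appear in every lab. If your counts are low and similar, expect exclusion to change little.

Remedy: Refit the unchanged model without the flagged participants. Publish the counts and both fits, with group contrasts and confidence intervals at each payment and for one pound minus 20 pence. Keep your planned analysis primary, and label the refit as unplanned if it was.

Interpretation: Excluding people for their choices automatically pulls down the group that loses more always-hard responders. Where conclusions change, describe the prevalence of inflexibility and the behavior of flexible responders as separate results. Avoid calling the flagged people highly motivated, since an undemanding bulb or a simple decision rule could produce the same choices.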